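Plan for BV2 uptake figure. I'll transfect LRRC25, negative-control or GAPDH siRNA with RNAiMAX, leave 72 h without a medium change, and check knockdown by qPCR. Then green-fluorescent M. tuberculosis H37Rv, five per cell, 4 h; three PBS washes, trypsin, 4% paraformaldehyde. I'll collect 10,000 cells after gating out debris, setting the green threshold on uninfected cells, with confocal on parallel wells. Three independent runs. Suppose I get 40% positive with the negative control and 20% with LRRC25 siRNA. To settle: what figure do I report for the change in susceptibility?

My readout is the fraction of recovered cells carrying green bacteria after 4 h, so I need to ask whether anything besides uptake could halve it.

Could cell death do it? I collect a fixed number of gated cells, so general cell loss would not lower the percentage. To turn 40 positive and 60 negative cells into a 20% positive population, I would have to lose 25 of the 40 positives while keeping every negative, and only in the LRRC25 wells. That is over 60% of the infected cells. Four hours at five bacteria per cell is unlikely to kill on that scale, and the negative control shares the lipid exposure and the 72 h in unchanged medium. Such a loss should also be apparent in the parallel confocal wells.

Could I be counting bacteria stuck to the outside? Some will remain, but three washes and trypsin should remove much of the loosely attached material. For surface binding to explain the whole difference, at least half of the control positives would need to carry only external bacteria. That seems unlikely, and confocal sections let me check it directly. Neither concern gives me a reason to discard the straightforward comparison.

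With knockdown confirmed, I would report a 50% relative reduction in the proportion of infected cells, from 40% with negative-control siRNA to 20% with LRRC25 siRNA. That is a ratio of 0.5, or a fall of 20 percentage points, and I would show the ratio from each of the three runs. I would describe it as reduced uptake of H37Rv by BV2 cells at 4 h, since this measurement does not address later intracellular survival or growth.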